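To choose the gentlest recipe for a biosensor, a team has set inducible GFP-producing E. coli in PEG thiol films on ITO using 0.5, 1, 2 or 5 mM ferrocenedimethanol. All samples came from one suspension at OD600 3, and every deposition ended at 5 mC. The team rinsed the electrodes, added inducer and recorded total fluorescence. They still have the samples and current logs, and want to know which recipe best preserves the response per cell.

**1. Does total fluorescence rank the recipes by response per cell?**

It does so only if the electrodes retain equal numbers of cells, which a shared suspension and charge do not ensure. Expect very little gel at 0.5 or 1 mM and marginal trapping near 2 mM. The likely reason is that bacteria reduce the oxidized mediator, letting it carry current repeatedly without forming crosslinks. When delivery barely exceeds this consumption, the extra time needed to reach 5 mC adds little gel. A dim electrode may simply hold a few perfectly healthy cells, and dividing its signal by charge corrects nothing.

**2. What should the team calculate?**

They should count retained cells in confocal stacks, using a stain independent of induction, and calculate response per cell = background-corrected induced fluorescence ÷ cell number in the same region. Nearly empty electrodes should be recorded as failed depositions, which say little about gentleness.

They also need to check the wait between loading and deposition, because settling can multiply counts at unchanged thickness. New samples should use one fixed wait and have about 0.1% of their PEG labeled in a contrasting color, since cell positions miss empty gel.

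**3. How can they make films that allow a fair comparison?**

Starting from 5 mM at +0.8 V, they should test 0.5–5 mM for 10–120 s with cells present. For each concentration, they plot rinsed thickness and cell count against Q = ∫I dt, then compare equal-charge runs and their mean current densities, Q/(area × time). Concentrations that gain charge without thickness are dropped. Only among those safely above the threshold should they adjust time to match films and compare responses.

The 2 mM guide comes from a single formulation and short runs, and the mechanism is unconfirmed. Gelation with similarly sized inert beads at a failing concentration would support interference by cells.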